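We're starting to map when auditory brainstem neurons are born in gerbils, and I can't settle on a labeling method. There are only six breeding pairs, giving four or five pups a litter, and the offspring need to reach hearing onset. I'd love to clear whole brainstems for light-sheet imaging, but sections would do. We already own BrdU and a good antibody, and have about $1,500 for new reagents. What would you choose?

I'd use your BrdU and cut sections. With so few pups, reliable survival to hearing onset, around P12, matters most. EdU suits clearing much better, but prenatal exposure can cost you pups or the very neurons you want to count. In rats, a single low dose generally preserves litter size, but you have few animals to spare for finding a safe dose in gerbils.

Start with a single 50 mg/kg intraperitoneal BrdU injection per dam. Gerbil gestation is about 25 days, so rat dates won't transfer directly. I'd sample roughly E12 to E18 at two-day intervals, then fill the gaps. Time matings carefully and avoid postpartum conceptions, because nursing can delay implantation.

Perfuse at P14 to P16 and cut 40 µm serial sections. Treat with 2 M HCl for 30 minutes at 37°C, neutralize in borate buffer and stain alongside a neuronal marker. Score heavily labeled nuclei separately, since these most likely became postmitotic soon after injection. Aligned sections will still give you a useful three-dimensional map.

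Spend the money on cell type markers and secondaries, and aim eventually for three litters at the informative ages, as littermates share one injection.

If light-sheet imaging becomes essential, try one litter with about 10 mg/kg EdU at an age you have already mapped, using click detection and iDISCO-style clearing. Switch only if survival and labeled counts match BrdU.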